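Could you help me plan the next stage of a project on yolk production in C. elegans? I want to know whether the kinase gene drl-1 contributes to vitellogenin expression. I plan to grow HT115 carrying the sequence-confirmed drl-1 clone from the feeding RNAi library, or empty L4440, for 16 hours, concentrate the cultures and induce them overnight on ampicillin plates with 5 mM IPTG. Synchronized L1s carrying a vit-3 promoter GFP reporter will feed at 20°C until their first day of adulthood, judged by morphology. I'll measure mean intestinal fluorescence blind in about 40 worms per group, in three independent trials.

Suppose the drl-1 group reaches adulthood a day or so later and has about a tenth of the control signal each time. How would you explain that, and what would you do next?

The best explanation is that drl-1 is needed for full vit-3 transcription and also for a normal rate of development. A tenfold drop in three blinded trials is a strong result. Because you match animals by morphology, the extra day does not mean that you are comparing larvae with adults, and using mean intensity largely removes the effect of body size.

Could the double-stranded RNA be silencing something else? That would generally require a substantial stretch of near-identical nucleotide sequence in another transcript, and that gene would itself have to be needed for yolk expression. Kinases that resemble each other as proteins usually differ too much in nucleotide sequence for efficient cross-silencing. With a sequence-confirmed clone and nothing pointing to such a match, I would attribute the phenotype to drl-1.

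Next, I would measure endogenous vit transcripts by RT-qPCR in stage-matched adults and look at yolk protein on a gel, to establish how far the reporter result extends across the family. Then find where the kinase acts, using RNAi restricted to the intestine or hypodermis, or a degron-tagged allele with tissue-specific TIR1. Starting degron depletion at L4 would also tell you whether its role in yolk production can be separated from its role in larval growth. Once you know the tissue, a suppressor screen for restored GFP would be a good route to the downstream pathway, since the dim background makes recovery easy to spot.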